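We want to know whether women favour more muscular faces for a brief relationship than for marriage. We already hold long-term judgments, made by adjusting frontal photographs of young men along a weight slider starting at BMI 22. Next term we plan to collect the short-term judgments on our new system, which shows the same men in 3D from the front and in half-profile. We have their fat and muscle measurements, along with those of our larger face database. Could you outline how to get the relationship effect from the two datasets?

Collect both kinds of judgment within the same format. As planned, relationship context changes together with the display, and two-view 3D alone tends to raise settings by about 1.4 BMI units over frontal photographs. The context effect you are seeking is likely to be only around half a unit. You could therefore obtain a large difference in the predicted direction even if relationship length did nothing. Using the same men does not protect you, and recalling the original women would not either.

Subtracting 1.4 is too rough a repair. That figure has narrow support, and a modest error in it could be as large as your effect.

1. Make separate muscle and fat sliders, because BMI mixes them. Rank the database on each component, controlling for age, height and the other component, and average about ten faces at each end.

2. Generate fifteen steps over ±4 units using new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

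3. Have every woman make short-term and long-term settings on both sliders in 3D. To connect with your archive, have her do the same with photographs, randomizing the blocks.

4. Within each format, calculate her short-term minus long-term setting, and test the average difference. Expect a small increase for muscle and little change for fat.

5. Test the interaction between context and format. The contrast may well be similar in both even though the absolute settings differ.

6. Average the paired 3D-minus-photograph differences to obtain your own offset, and compare each format with 22 before any pooling. Slimming may appear only in photographs.

7. Where means sit near the midpoint, inspect the trial distributions and confirm that women can see the transform.

If time allows only one format, run both contexts in it and treat the archive as background.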